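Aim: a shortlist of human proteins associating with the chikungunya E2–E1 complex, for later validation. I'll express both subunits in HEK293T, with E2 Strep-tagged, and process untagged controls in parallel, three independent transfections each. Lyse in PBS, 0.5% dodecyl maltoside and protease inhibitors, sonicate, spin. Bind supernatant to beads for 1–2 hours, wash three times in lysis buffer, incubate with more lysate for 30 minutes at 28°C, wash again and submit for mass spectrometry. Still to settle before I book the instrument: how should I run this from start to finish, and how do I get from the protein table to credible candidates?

Run it as planned, and shortlist proteins reproducibly enriched over the untagged controls.

Express E3–E2–6K–E1 as one cassette so the subunits fold together, with the same construct minus the tag as the control. Harvest at roughly 24–48 hours, sonicate briefly on ice, and bind equal amounts of protein to Strep-Tactin beads at 4°C. Treat all six samples identically through the second incubation, finish with detergent-free washes, digest with trypsin, and run them in randomised order with label-free quantification.

Search against human, construct and contaminant sequences at 1% false discovery rate. Keep proteins with at least two unique peptides that appear in all three tagged samples. Compare log intensities with a moderated t-test, starting from fourfold enrichment and an adjusted p below 0.05, and list proteins absent from every control separately. Downrank frequent CRAPome contaminants and general folding chaperones.

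Could the detergent strip E1 away and leave only E2 as bait? That would require breaking an extensive interface between their ectodomains, which comes apart at low pH or under denaturing conditions. Dodecyl maltoside is mild and nonionic, and PBS is near neutral, so the heterodimer should survive, including half an hour at 28°C. E1 should appear beside E2 among the most enriched proteins.

The controls account for bead binding, and the replicates for chance hits. Take the best ten to twenty candidates, which may bind directly or indirectly, into reciprocal co-immunoprecipitation.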